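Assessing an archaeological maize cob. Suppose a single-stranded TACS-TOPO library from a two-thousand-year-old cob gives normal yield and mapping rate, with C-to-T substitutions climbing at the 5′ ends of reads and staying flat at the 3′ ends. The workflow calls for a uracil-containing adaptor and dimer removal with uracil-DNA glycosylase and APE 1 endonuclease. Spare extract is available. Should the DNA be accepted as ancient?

A damage plot reflects library chemistry as well as the specimen. For ancient DNA in TACS-TOPO, a uracil adaptor with these enzymes flattens 3′ C-to-T and leaves 5′ damage, yield and mapping looking normal. This pattern is therefore no reason to reject the cob.

Rebuild from spare extract without either enzyme, using a first adaptor in which a dSpacer, a stable baseless unit, takes the uracil's place. This keeps the signal at both ends. Look for dimers on a gel, as more persist at very low input, and judge authenticity from the new library.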